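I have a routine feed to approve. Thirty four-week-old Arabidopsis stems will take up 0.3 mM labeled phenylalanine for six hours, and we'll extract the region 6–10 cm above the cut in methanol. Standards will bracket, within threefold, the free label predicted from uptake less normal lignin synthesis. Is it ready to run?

That prediction is a leftover, and leftovers collect every contribution nobody measured. I'm reminded of "free" cysteine assays, where the capping reagent also draws in bound cysteine and inflates the answer.

Here, label consumed or held elsewhere would be booked to my upper segments. The prediction could be a hundredfold high, leaving every sample below the lowest standard.

So it isn't ready. Free label runs 20–30 times lower above the first 2 cm, however uniform the native pool. The lignifying base probably takes it first, and feeding seems to push consumption beyond the normal rate.

I'll pilot rinsed, consecutive 2 cm segments. If the base holds around 70 nmol/g, I'll center standards near 4, span 0.2–100, and refine them against an extract from 6–10 cm.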